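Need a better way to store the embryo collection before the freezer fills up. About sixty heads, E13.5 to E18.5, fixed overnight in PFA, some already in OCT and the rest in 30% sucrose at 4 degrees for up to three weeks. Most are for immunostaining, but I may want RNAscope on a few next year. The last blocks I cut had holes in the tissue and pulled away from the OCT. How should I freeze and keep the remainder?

Freeze them all now, since longer in sucrose risks RNA and antigen quality. The holes were probably ice crystals from slow freezing or incomplete cryoprotection, and the separation from surface sucrose.

Check that each head has sunk, rock it in 1:1 30% sucrose and OCT for two hours (overnight for E17.5 onward), blot, and leave it in fresh OCT for 30 minutes. Freeze in dry-ice-cooled isopentane, cutting one test block before doing the rest.

Small moulds holding two or three heads save space. Wrap in foil, bag airtight and store at -80°C. Reserve the freshest heads, uncut, for RNAscope, and run positive control probes first.

If existing blocks separate, trim and re-embed them in fresh OCT, though that won't repair holes. Cut at about -20°C after 30 minutes' equilibration.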